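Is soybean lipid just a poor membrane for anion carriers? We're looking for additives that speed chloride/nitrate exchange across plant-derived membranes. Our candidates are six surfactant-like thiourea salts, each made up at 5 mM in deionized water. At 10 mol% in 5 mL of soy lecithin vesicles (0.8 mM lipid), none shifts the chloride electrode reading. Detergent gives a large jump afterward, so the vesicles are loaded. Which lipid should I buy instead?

Try a different stock solvent before buying anything. Salts that assemble with themselves may move chloride when added from DMSO while doing nothing measurable from water. Your detergent control confirms loading but says nothing about delivery.

Prepare 5 mM solutions in pure DMSO and inject 80 µL into the stirring vesicles, with no intermediate buffer dilution. That reproduces your 10 mol%. Next try 160 and 240 µL, since weak carriers are easily missed at low doses. Pair every volume with a DMSO-only run, and abandon volumes that make the lecithin leak.

This advice rests on a single family of salts, and other labs' experience is uneven. Some members perform about equally from DMSO and 95:5 water/ethanol when the readout is a pH gradient, and nobody knows why the outcomes differ. To see what applies to soy, run two candidates from all three solvents at one dose on one vesicle preparation. Any gap left after blank correction points to delivery. Quote each stock's solvent and concentration when you share the numbers.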